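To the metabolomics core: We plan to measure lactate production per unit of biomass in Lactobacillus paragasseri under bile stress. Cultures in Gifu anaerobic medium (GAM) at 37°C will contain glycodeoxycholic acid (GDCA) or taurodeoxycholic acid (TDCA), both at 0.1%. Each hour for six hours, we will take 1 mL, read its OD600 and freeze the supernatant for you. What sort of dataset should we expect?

Possibly an incomplete one. Both of your measurements require a culture that remains an ordinary suspension for the length of the experiment. When a supplement brings about a delayed physical change in the medium, early samples can be sound while later ones are unrepresentative or unobtainable, and the break can masquerade as biology.

Your GDCA series is the vulnerable one. Both the supernatant and the biomass estimate could be compromised, so we couldn't say which way their ratio would move. An apparent metabolic shift late in that series might mean nothing.

Specifically, GAM containing 0.1% GDCA can set into a solid over the course of incubation. We can't predict the hour, because the sole report establishes neither timing nor cause. The TDCA cultures should remain usable at 0.1%, notwithstanding the deoxycholate core that the two compounds share.

Please bring GDCA down to 0.05%, which permits six hours of sampling. To compare the compounds directly, add a TDCA arm at about 1 mM. Confirm the conditions first in your own medium, keeping tubes with and without bacteria for the full six hours and checking hourly that they tilt and pipette like broth. If one thickens, retest it at a lower dose, and send us only series that stayed liquid throughout.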